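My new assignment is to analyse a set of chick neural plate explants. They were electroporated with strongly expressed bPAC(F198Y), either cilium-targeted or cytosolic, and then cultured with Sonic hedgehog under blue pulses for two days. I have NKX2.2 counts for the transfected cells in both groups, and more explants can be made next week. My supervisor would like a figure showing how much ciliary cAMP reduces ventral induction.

I am tempted to subtract one group from the other, but that gives the ciliary effect only if the cytosolic enzyme did nothing. I cannot assume so. In human GPR161-null forebrain organoids, long-term cytosolic bPAC activity suppresses ventral fate, as ciliary bPAC and forskolin do. The evidence is narrow, and two days in chick tissue might preserve specificity, but until I demonstrate that, I have two treated groups and no baseline.

Next week I will repeat both constructs with matched dark explants, handled under 660 nm light. Explants without bPAC, lit and dark, will let me check for light effects and dark activity. I will also give some forskolin. If it suppresses NKX2.2, I will expect the cytosolic enzyme to do likewise.

The figure will show the dark minus lit NKX2.2 fraction for each construct, plus the difference between those changes with a confidence interval. If both fall, I will report suppression by both. Then I will reduce the light and measure ciliary and cytosolic cAMP to look for a selective dose.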